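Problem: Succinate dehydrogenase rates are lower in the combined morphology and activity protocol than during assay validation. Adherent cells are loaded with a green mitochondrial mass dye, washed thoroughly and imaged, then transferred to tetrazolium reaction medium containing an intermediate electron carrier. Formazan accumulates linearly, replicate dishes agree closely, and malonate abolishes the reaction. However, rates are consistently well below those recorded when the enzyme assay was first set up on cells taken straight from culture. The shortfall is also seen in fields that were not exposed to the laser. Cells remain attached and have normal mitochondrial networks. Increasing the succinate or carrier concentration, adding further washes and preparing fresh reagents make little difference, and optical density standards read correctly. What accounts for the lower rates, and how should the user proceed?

The most likely cause is inhibition by the mitochondrial dye. Even routine MitoTracker Green loading can lower succinate dehydrogenase activity despite thorough washing and an artificial electron carrier, possibly by binding protein thiols. The effect may vary with dye, dose and cell type, so confirm it. Low rates in unexposed fields argue against phototoxicity. Solvent exposure and time in imaging buffer are the main alternatives.

1. Assay sister dishes taken straight from culture, mock-loaded with vehicle, or loaded with dye, giving the last two identical washes and time on the stage. Use at least three dishes each and subtract malonate blanks.
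2. If only dye-loaded dishes are low, switch to matrix-targeted GFP, such as CellLight Mitochondria-GFP, which appears to leave activity intact. Validate it against unlabelled cells. Use one label throughout, because GFP can give higher mitochondrial volume densities than MitoTracker.
3. If transduction is impractical, titrate the dye down to 20 to 50 nM for 15 minutes, or try 10 to 25 nM TMRM followed by washout, noting that labelling depends on membrane potential. Accept a condition only if rates match the vehicle control.
4. If mock-loaded dishes are also low, shorten imaging, maintain 37°C and pH, and keep DMSO at or below 0.1%.
5. If all groups are low, compare passage number and confluence with the validation cultures.

If no label proves compatible, measure morphology and activity in parallel dishes, which gives only population averages. Treat existing rates from stained cells as probable underestimates, however linear and consistent, and remeasure in unlabelled cultures. Avoid applying a single correction factor, because inhibition may vary with dye uptake.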